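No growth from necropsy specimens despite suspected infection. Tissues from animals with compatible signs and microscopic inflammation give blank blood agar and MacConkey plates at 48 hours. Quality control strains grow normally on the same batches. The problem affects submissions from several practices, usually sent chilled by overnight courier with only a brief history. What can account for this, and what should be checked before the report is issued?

The likeliest explanation is antimicrobial treatment before death, which brief histories often omit. Passing QC clears the media but says nothing about the specimens. In order, check the following:

- Ask each practice which drugs were given and when. Tissue that inhibits a susceptible Bacillus lawn supports residues. Reculture washed or diluted tissue in enrichment broth.
- Consider organisms these conditions miss. Add chocolate agar in 5% CO2 and anaerobic plates, hold for five to seven days, and add mycoplasma or fungal media as lesions suggest.
- Establish the time from death to plating, since chilling and delay can kill fastidious organisms. Request generous pieces from lesion margins, with anaerobic samples in transport medium at room temperature.
- Ask the pathologist whether viral, parasitic or noninfectious disease fits.

The quickest discriminator is a Gram stain of the lesion. Visible bacteria suggest treatment, transport losses or unsuitable conditions. If none are seen, add acid-fast, PAS and silver stains. Freeze tissue for targeted or 16S PCR, and use appropriate containment before further work if Brucella, Francisella or tuberculosis is plausible.

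Issue an interim report stating, "No aerobic growth at 48 hours. This does not exclude infection, particularly after antimicrobial treatment." Adding a required treatment field to the submission form will save future calls.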